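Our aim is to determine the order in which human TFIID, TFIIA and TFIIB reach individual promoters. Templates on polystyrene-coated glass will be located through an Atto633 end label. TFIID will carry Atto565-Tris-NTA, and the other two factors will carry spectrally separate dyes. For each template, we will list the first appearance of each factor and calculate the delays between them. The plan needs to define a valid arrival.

Arrivals will be scored only on templates whose mapping dye has been cut away. Atto633 appears to attract Atto565-Tris-NTA-labeled TFIID, so a visit to the dye could start the clock falsely and scramble the inferred order. Neither tighter image alignment nor off-template background would expose it.

We will engineer a unique restriction site into the fluorescent primer and attach templates by the other end. Each run will begin with mapping, followed by in-chamber digestion and a wash. The three factors will then enter together, and all delays will be measured at the previously mapped sites.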